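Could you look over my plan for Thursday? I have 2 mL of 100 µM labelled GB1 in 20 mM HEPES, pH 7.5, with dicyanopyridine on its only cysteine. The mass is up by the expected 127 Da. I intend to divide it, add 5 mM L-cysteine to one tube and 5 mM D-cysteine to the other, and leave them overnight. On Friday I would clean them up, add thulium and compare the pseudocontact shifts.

Change Thursday's mixtures, or both nitriles will probably still be unreacted on Friday. This condensation needs salt plus far more cysteine, and salt alone would leave you halfway at best.

Bring each tube to **300 mM NaCl and 0.5 M L- or D-cysteine**, with 50 µM GB1, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5. Thirty minutes at 25 °C should suffice. The salt dependence isn't well quantified, so look for another 208 Da before returning to HEPES. If you fall short, recheck both concentrations before incubating longer.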